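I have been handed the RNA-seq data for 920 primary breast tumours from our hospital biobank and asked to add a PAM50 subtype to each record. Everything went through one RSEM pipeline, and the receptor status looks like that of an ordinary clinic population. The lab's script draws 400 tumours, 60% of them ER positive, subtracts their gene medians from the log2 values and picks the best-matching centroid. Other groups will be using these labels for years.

If people are going to rely on these labels, I should get the same ones with a different seed. Four hundred tumours will give precise medians, but that does not guarantee stable calls. Many tumours correlate almost equally with two centroids, so a tiny shift in the reference changes the winner. I should expect about one call in twenty to differ between runs, even with the ER proportion fixed.

I will therefore treat the script's output as a first pass.

1. I will confirm that normalisation is uniform and that hormone receptor and HER2 status are representative.
2. I will centre on the subset medians and provisionally assign all 920 tumours by highest Spearman correlation, checking that every major subtype appears.
3. Within each provisional subtype, I will calculate each gene's mean from the uncentred log2 values, using the whole cohort.
4. For gene g and K subtypes, I will set reference(g) = [mean(g,1) + … + mean(g,K)] / K. Normal-like stays out of this average if it is scarce or missing in some runs.
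5. I will subtract that reference from the original log2 values and classify again.

Steps 3 and 4 do the real work. A few borderline tumours changing groups barely move means taken over the whole cohort, and equal weights stop Luminal A from dominating. Disagreement should fall to around 1%.

To check, I will repeat everything from ten random subsets and calculate agreement for every pair of runs. Tumours that still switch, or whose top two correlations are close, will carry a flag in the database.

I will deposit the reference too, marked for use only with matching quantification and normalisation. The accompanying note should say that repeatable labels are not necessarily biologically correct, especially as all my runs share one cohort.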